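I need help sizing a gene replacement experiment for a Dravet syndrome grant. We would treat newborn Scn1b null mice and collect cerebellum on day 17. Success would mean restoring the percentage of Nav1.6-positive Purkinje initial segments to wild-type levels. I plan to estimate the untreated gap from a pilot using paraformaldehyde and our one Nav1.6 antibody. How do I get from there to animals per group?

What stands out is that your whole effect size would rest on one fixative and one antibody. With glyoxal and a suitable antibody, nearly all Purkinje initial segments are already positive in untreated nulls at this age. You could end up powering the experiment to close a gap that a different stain removes.

Build the pilot this way instead.

1. Allocate at least three untreated nulls and three wild types to each fixative, paraformaldehyde and glyoxal.
2. For the latter, use 3% glyoxal, 0.75% acetic acid and 20% ethanol, pH 5.0, for perfusion and overnight postfixation.
3. Give the tissue one night in 10% sucrose and another in 30%, then freeze it and take 20 µm sections.
4. After rehydration in 0.05 M phosphate buffer, block for two hours or longer in 0.1 M phosphate buffer containing 10% normal goat serum and 0.3% Triton X-100.
5. Stain both sets with each of two Nav1.6 antibodies, prioritizing glyoxal with the new one. Leave primaries on overnight at room temperature and secondaries for two hours, washing three times for ten minutes after each.
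6. Keep one landmark. Kv1.2 staining of the surrounding pinceau is an option, once you confirm pinceaux in both genotypes.
7. Obtain blinded positive fractions and unsaturated intensities for every mouse.

Then let the result choose your endpoint. If a gap persists under a second protocol that labels nearly all controls, the fraction is usable. If fractions equalize but nulls remain dimmer, they may hold less channel, and intensity becomes your histological measure. If both equalize, suspect a detection problem in any original gap and drop staining as evidence of rescue.

In every case, functional rescue needs recordings, because transient and resurgent sodium currents are reduced in nulls despite a normal positive fraction.

For 80% power at a two-sided 5% level, allow roughly 16 × (SD/Δ)² mice per group, where SD is the between-animal standard deviation and Δ is the improvement you want to detect. For now, size the grant on sodium current and make the staining endpoint conditional on the pilot.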